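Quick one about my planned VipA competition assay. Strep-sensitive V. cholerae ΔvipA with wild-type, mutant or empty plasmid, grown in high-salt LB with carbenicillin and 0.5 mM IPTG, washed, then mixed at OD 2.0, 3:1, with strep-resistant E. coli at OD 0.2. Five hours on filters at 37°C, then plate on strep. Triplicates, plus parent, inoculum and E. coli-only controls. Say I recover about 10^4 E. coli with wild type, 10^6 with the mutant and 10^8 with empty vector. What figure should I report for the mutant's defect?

Survivor counts span orders of magnitude, so compare them on a log scale. Relative to empty vector, wild type lowers E. coli recovery by four logs and the mutant lowers it by two. Percentage killing would obscure the difference, since those are 99.99% and 99%.

Could unequal Vibrio growth produce that gap through crowding or nutrient use? Your mix starts at about 30:1 Vibrio to E. coli by OD, with every strain matched for density and carrying the same vector under the same induction. They start dense and have only five hours, so a modest growth difference might shift E. coli recovery by a few-fold at most, as a rough estimate. The empty-vector strain also crowds the filter, yet leaves 10^8 survivors. Growth differences aren't a credible source of 100-fold steps here.

Calculate log10 CFU for each replicate, take the difference between the mutant and wild-type means, and back-transform that difference and its confidence interval. Avoid calling the mutant "50% active" or "1% active", because survival isn't a linear measure of secretion.

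Report the defect as about 100-fold higher E. coli recovery than with wild-type VipA, or 2 log10 units. Alongside it, state that the mutant still reduces recovery about 100-fold relative to empty vector, making this a substantial but partial loss of killing.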